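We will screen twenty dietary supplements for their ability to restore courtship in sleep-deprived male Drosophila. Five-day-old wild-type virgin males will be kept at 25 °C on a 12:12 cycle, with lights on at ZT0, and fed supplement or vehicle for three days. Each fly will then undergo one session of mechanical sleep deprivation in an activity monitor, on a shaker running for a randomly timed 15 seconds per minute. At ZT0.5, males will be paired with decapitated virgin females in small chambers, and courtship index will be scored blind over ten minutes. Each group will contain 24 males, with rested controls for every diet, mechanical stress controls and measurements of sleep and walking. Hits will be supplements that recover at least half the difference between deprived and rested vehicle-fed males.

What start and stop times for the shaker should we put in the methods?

The screen depends on a large courtship deficit in vehicle-fed males, because a hit is defined as half of that gap. Courtship index varies widely between flies, so with 24 males per group and twenty supplements, a small gap would leave hits largely to chance.

The conventional window is ZT12 to ZT24, which reliably produces rebound sleep. However, rebound does not establish that courtship will suffer, and nothing in the proposal shows that one night is enough. These are young virgin males, tested near their morning activity peak, in a small chamber with a female who cannot walk away. Sexual arousal can override moderate sleep pressure, so I would expect many to court almost normally. Males also take a substantial share of their sleep around midday, and a night-only schedule leaves all of that intact. Your monitors could therefore confirm excellent deprivation while the courtship assay shows little to rescue.

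Starting in the late afternoon would add some hours, but much of that time falls in the evening activity peak, when the flies would be awake anyway. Starting at lights on removes both the siesta and the night's sleep. The stop time is easier to settle, since any long pause allows recovery sleep, and stopping at lights on leaves just the half hour needed for transfer.

The main risk of a longer session is that injury or exhaustion lowers courtship. Your walking measurements and mechanical stress controls should reveal this, provided those controls receive the same total shaking in blocks that leave time to sleep. Time of day cannot explain a group difference, because all males are tested at ZT0.5. Habituation is limited by the random timing and would show in the sleep records.

I recommend writing that the shaker runs for 24 hours, from ZT0 on the last day of feeding to ZT0 on the test day, with the assigned diet available throughout. I am fairly confident that this will give a larger deficit than the night alone, but less sure that it will be large enough. Before committing the supplements, run this schedule once with vehicle-fed males and confirm that courtship falls clearly while walking is preserved.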